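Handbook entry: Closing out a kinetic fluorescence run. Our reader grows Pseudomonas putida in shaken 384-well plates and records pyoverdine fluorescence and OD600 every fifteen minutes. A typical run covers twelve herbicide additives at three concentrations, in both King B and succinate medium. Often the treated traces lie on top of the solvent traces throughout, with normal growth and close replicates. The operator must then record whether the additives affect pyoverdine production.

The usual entry is "no effect," but every time point came from a small well. Even shaken wells can run short of oxygen, which may hold down control production and conceal an inhibitor. A second medium shares that weakness.

1. Regrow in Erlenmeyer flasks, using 5 mL of a screened medium per 50 mL flask at about 180 rpm. This matters most, because shallow cultures aerate well.
2. Include every additive at its highest screened dose allowing normal growth, since flat traces cannot identify candidates.
3. Run plates alongside with matching inoculum, medium, solvent and temperature. Give each vessel solvent controls and at least three biological replicates, so each has its own baseline.
4. At comparable growth phases, divide supernatant fluorescence by OD600, first subtracting additive-only blanks to remove background.
5. Calculate R = treated/control, with a confidence interval, within each vessel. Compare controls too, because weaker plate controls suggest a limiting format.
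6. Record no substantial effect under these conditions only if both intervals exclude meaningful change. If the vessels disagree, report both and run dose responses in the responsive one.

Evidence for this masking is narrow, so our strain needs its own check. Until then, write "no effect detected in microplates."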